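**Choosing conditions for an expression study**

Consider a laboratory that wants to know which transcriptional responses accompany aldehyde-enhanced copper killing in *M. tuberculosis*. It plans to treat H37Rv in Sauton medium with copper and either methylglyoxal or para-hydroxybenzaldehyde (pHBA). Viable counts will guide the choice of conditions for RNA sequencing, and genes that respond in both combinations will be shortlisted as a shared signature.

A shared signature of sensitization requires that both combinations actually sensitize, and that depends on when each aldehyde is supplied. Methylglyoxal enhances killing when delivered with copper, whereas pHBA enhances it when delivered a day before. Working experience, as opposed to formal comparison, is that early methylglyoxal improves survival and that simultaneous pHBA appears to do likewise. A uniform protocol could therefore pair a sensitized culture with a protected one, and their common genes would be misinterpreted.

Establish the killing conditions first. Supply pHBA at 1.2 mM, wait 24 hours, and then add copper. In separate cultures, supply freshly diluted methylglyoxal, at a level nontoxic alone, at the moment of copper addition. Cover several copper levels to allow for variation between runs. Give each schedule its own untreated, copper-only and aldehyde-only cultures, and plate following 10 days at 37°C.

Select for sequencing the conditions in which each combination leaves fewer survivors than copper alone. Preserve the two schedules, and compare each treatment with its own time-matched controls before intersecting the gene lists.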